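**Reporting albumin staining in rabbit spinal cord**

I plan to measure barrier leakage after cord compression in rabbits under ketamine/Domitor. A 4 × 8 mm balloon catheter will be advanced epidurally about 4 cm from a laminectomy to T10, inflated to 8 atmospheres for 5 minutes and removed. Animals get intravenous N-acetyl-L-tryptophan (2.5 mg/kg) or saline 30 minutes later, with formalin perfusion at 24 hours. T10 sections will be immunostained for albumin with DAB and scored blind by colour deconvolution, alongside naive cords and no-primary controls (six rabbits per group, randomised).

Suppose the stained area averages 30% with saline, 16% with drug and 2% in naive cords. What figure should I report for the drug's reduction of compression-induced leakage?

Your naive cords give the background to subtract, but they have had no surgery, so it is worth asking whether the laminectomy and catheter cause some of the leakage you would attribute to compression. If they did, the true baseline would exceed 2%. Assuming the drug left that component alone, a sham value of 4% would make the reduction 54%, and it would take about 10% to push it to 70%.

That much surgical leakage is unlikely here. The laminectomy is about 4 cm from the sampled segment, and the deflated catheter passes briefly outside the dura. Barring accidental cord trauma, this is a slight insult beside five minutes of compression by a 4 mm balloon in a rabbit's narrow canal. Both injured groups also undergo the same surgery. An uninflated-catheter sham would measure the contribution, but I would expect it to move your figure by only a few points.

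Report a 50% reduction. Injury adds 28 percentage points with saline and 14 with drug, giving (30 − 16)/(30 − 2). Describe it as a 50% reduction in albumin-stained area above naive baseline at 24 hours, and give the three group means alongside. The uncorrected 47% includes background that compression did not cause.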